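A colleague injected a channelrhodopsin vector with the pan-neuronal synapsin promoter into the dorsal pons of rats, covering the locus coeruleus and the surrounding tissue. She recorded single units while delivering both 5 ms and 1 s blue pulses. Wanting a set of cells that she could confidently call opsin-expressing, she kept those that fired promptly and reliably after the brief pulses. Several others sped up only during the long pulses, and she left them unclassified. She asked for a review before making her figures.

Her selection is appropriate, and she should go ahead.

Demanding prompt spikes becomes a problem when the opsin is confined to noradrenergic cells, particularly after retrograde labelling. Those neurons charge slowly, so small photocurrents produce late spikes. Because activating them appears to inhibit their untransduced neighbours, a rate increase during long pulses can then count as evidence of expression. Even there, results differ between laboratories, and anyone using that rule should check it in their own preparation.

Here the promoter is synapsin. Glutamatergic neurons around the nucleus can also express the opsin and excite the recorded cell through synapses. A late response could therefore come from a cell with no opsin at all, which is exactly what timing criteria are meant to guard against.

She can finish in the usual way:

1. Confirm that each unit is well isolated and has a stable baseline.
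2. Use the repeated 5 ms pulses to calculate first-spike latency, jitter and the fraction of pulses that evoke a spike.
3. Apply the limits for short latency, low jitter and high reliability that were fixed beforehand, and check that early spikes exceed what baseline firing would predict.
4. Compare evoked and spontaneous waveforms to make sure that they belong to the same neuron. Recordings from opsin-free animals will reveal light artefacts.
5. Keep units that respond only to long pulses out of the identified set. Some may express weakly, but these data cannot separate them from synaptically driven cells.
6. Verify the recording sites and the spread of expression histologically, staining for dopamine β-hydroxylase to outline the nucleus.

Her figures should describe the accepted units as directly light-responsive neurons. With this promoter, a light response alone does not establish that a cell is noradrenergic.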